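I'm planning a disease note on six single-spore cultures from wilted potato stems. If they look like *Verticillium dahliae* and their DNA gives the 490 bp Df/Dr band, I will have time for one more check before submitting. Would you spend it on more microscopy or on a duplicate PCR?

The usual practice is to accept matching morphology and PCR, but both can pass *Gibellulopsis nigrescens*, whose DNA can give that very band. This is known from one laboratory and remains unexplained, so Df/Dr is still a useful screen if validated locally. Put a known *G. nigrescens* control in your run.

Neither of your extra checks would secure a published name. Spend the time amplifying ITS with ITS1/ITS4 and Sanger-sequencing all six. Align with trusted references, trim to equal length and root the tree on *G. nigrescens* NR_149327. Name each culture by where it falls.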